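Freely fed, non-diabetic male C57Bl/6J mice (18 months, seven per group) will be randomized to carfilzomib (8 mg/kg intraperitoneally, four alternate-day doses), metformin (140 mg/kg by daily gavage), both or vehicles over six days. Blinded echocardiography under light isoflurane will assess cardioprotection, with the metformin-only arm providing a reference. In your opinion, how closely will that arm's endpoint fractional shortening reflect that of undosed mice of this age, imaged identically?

Let's ask what could move fractional shortening in a mouse receiving only metformin for six days. Since it lowers glucose, we should first consider hypoglycemia, which could alter sympathetic drive and contractility. We would need a substantial fall in glucose, still present during imaging. Metformin mainly restrains hepatic glucose output and does not force insulin secretion, so freely fed, non-diabetic mice can compensate through feeding and counter-regulation. A daily oral dose of 140 mg/kg is also ordinary for mice. Older kidneys may clear it somewhat more slowly, but dangerous accumulation would require marked renal impairment, and this arm receives no carfilzomib to provoke that.

Next we can ask whether metformin might improve an ageing heart enough to raise the reference. It can activate AMPK and protect stressed myocardium, but protection from injury does not imply stronger contraction at baseline. At 18 months, these mice generally have preserved or only mildly reduced systolic function, and six days is little time to reverse fibrosis or remodelling. Any gain should be small.

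Finally, we have repeated gavage and handling, which undosed mice would not experience. These would matter if they caused appreciable dehydration or weight loss, changing cardiac loading. Competent dosing over six days rarely does that, and the vehicle arm shares the handling. The light isoflurane applies equally to both sides of our comparison.

We should therefore expect the metformin-only arm to track undosed, age-matched mice closely, with mean fractional shortening within roughly two or three percentage points, comparable to ordinary animal and measurement variation. It is a reasonable reference for essentially normal function at this age, and we would judge cardioprotection directly by comparing the combination with carfilzomib alone.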